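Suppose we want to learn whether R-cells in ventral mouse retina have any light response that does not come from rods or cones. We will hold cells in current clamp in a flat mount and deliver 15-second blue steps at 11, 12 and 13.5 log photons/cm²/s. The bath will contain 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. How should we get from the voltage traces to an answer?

Each trace arises from ON input, OFF input and any other light-driven signal acting together. Define the response R as the lower voltage envelope over the final five seconds minus baseline. As rough bookkeeping,

R = ON + OFF + other.

L-AP4 removes ON. If D-AP5 and DNQX removed OFF, the remainder would be our answer. In R-cells, however, part of OFF survives, giving

R(three drugs) = leak + other.

The leak is a sustained hyperpolarization that hardly varies with intensity, sometimes followed by an offset burst. Adding 1 μM ACET, a GluK1 antagonist, eliminates most of it, so

R(four drugs) = small remnant + other.

Subtracting the second measurement from the first estimates the leak removed. Make that comparison yourself, since findings vary among laboratories. Measure in three drugs, repeat ten minutes later, then add ACET and measure again. Time also enters the subtraction, so hold some cells in three drugs throughout to reveal slow wash-in or rundown.

Answer the question from the four-drug traces, pursuing another source for any response that ACET leaves unchanged.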